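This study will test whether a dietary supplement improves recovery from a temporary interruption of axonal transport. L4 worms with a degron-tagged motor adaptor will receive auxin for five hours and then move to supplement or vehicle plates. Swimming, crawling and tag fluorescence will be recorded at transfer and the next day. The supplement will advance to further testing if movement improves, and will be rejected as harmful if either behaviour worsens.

The five-hour pulse may end before one behaviour has begun to decline. Because the adaptor could remain depleted for days, that behaviour might fail on supplement plates while the other recovers, wrongly implicating the supplement.

We will therefore first establish both onsets under continuous auxin across 1–24 hours, using staggered starts and stage-matched controls. Timings from adults or other proteins may not transfer. We will also track adaptor return, and flag a behaviour for possible late decline if its onset falls after transfer but within the period of low protein.

Both behaviours will be scored at 0, 24 and 48 hours after transfer. Each diet will have age-matched controls without auxin, and untreated tagged worms lacking TIR1 will reveal leakiness.

The effect at each time will be the supplement-minus-vehicle difference in pulsed worms, less that difference in unpulsed worms. Harm will require worse performance than concurrent vehicle controls. Where vehicle worms are still declining, benefit will be reported as reduced deterioration. Defects accompanying incomplete adaptor return will not be called irreversible.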